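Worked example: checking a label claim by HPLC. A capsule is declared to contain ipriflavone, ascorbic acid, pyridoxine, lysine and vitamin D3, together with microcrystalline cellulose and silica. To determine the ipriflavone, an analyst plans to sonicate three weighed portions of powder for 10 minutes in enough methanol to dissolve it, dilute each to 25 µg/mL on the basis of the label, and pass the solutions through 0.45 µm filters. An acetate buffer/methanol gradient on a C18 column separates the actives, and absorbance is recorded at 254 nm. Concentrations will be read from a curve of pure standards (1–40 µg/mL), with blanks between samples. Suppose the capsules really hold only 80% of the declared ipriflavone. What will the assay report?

The ipriflavone must first pass from the powder into methanol. It is poorly soluble in water but dissolves adequately in methanol, and ten minutes of sonication with sufficient solvent should release it from an ordinary capsule fill. Cellulose and silica remain behind. They could retain some analyte, but methanol competes strongly for their polar surfaces, and they would have to hold about 6% of the ipriflavone to lower the result by five percentage points. That is unlikely. The molecule is also stable under this brief, mild treatment.

Dilution and filtration offer the next route of loss. A hydrophobic compound can precipitate or adsorb to a membrane from a largely aqueous solution. At tens of micrograms per millilitre in methanol, however, it has little tendency to do either, and discarding the first portion of filtrate takes care of minor adsorption.

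At the detector, the question is whether other ingredients change the response relative to pure standards. Unlike electrospray ionisation, UV absorbance is not suppressed by accompanying solutes at these dilutions, so interference would essentially require an absorbing compound under the same peak. Ascorbic acid, pyridoxine and lysine elute well before ipriflavone, and lysine barely absorbs at 254 nm. Vitamin D3 is more strongly retained and is normally present only in microgram amounts. To disguise the shortfall, an interferent would have to contribute a quarter as much signal as the ipriflavone itself, and there is no plausible candidate. The blanks would reveal carryover.

Pure standards are therefore suitable. Solutions prepared to a nominal 25 µg/mL will contain 0.80 × 25 = 20 µg/mL, comfortably within the calibration range. The assay will report about 20 µg/mL, or about 80% of the declared ipriflavone, correctly revealing the 20% shortfall.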